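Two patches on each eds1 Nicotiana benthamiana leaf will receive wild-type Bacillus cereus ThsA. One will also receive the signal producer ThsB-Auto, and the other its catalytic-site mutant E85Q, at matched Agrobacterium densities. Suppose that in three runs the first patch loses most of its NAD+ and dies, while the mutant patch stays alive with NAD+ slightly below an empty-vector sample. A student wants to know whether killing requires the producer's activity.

**1. When does a point mutant make a misleading negative control in this assay?**

The problem arises with substitutions in ThsA's signal-binding SLOG pocket. Variants such as R371A deplete more leaf NAD+ than unstimulated wild type without any ThsB, and R371A kills the tissue. Such a variant cannot represent the enzyme's resting state.

**2. Does that problem affect this comparison?**

No. Both patches contain wild-type ThsA, and the control substitution disables the enzyme that makes the signal. Pocket mutations may free the NADase from restraint or make it responsive to a plant metabolite, but either explanation requires an altered ThsA pocket. Neither patch has one.

**3. How should the student read the result?**

She should compare the two patches directly, taking the E85Q patch as the no-signal baseline. Its slight NAD+ decline is the ordinary basal activity of wild-type ThsA. The further decline beside functional ThsB-Auto is the response to signal production. She should report that sharp NAD+ depletion and killing in this pairing require ThsB-Auto's catalytic activity.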